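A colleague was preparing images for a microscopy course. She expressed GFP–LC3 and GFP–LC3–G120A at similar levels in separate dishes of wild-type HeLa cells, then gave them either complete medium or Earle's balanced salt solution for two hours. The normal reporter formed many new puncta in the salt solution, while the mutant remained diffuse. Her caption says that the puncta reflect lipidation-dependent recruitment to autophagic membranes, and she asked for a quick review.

The caption is sound. A diffuse G120A signal needs more scrutiny when an unfamiliar stimulus brings LC3 to membranes by an unknown route. There, the cell's own lipidated LC3 may be recruited in preference to the mutant and hide binding that needs no lipid anchor. Both reporters must then be tested in ATG5-knockout cells before anyone claims a requirement.

Her treatment, however, was two hours in a balanced salt solution, which is ordinary starvation. It is well established that LC3 joins starvation-induced autophagosomes through lipidation, and G120A lacks the glycine to which the lipid is attached. The mutant is serving as a negative control for a known pathway, so a knockout line is unnecessary.

She should finish the analysis as usual. For each reporter, she should count puncta per cell with the same threshold and subtract the complete-medium mean from the starved mean. A clear increase for normal GFP–LC3, with little or none for G120A, is the expected pattern, and the images can go into the course with the caption unchanged.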